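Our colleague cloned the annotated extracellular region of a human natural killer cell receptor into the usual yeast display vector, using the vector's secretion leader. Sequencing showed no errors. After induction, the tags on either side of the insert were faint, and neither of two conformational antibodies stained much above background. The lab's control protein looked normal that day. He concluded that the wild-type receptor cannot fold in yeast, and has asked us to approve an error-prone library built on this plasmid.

The conclusion is premature, because only one set of boundaries was tried. An extracellular annotation says which side of the membrane residues lie on, and it can run past the folded domain. A short hydrophobic membrane-proximal stretch can produce this very pattern, as can a retained native signal peptide. Even the N-terminal tag fades, probably because the entire fusion is held inside the cell. A library made now could carry that handicap in nearly every clone.

He was right to leave out the native signal peptide. Next he should compare both ends with the known or predicted structure and flag hydrophobic residues outside the fold. Exon junctions offer candidate cuts, provided that structural cysteines and needed epitopes survive. He should then build versions with and without each flagged segment and compare them in three independent inductions.

With voltages set on the well-displayed control, he should measure the N-terminal tag for total display, the C-terminal tag for full-length display, and both antibodies. For each stain, he should calculate the geometric mean fluorescence of each construct divided by that of the trimmed one. Low ratios for both tags mean poorer display, and still lower antibody ratios suggest poorer folding as well. A low C-terminal ratio alone points to truncation.

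To validate the antibodies, he should heat displaying cells for ten minutes across roughly 45 to 75 °C, cool them and confirm that binding declines. The construct with the best conformational binding and display goes forward.

Trimming may restore the tags while leaving binding weak. A library is then justified, built on the trimmed gene at about three nucleotide changes per copy and sorted for binding relative to display. Hits need an antibody unused in sorting, a heat denaturation curve, and size-exclusion chromatography in soluble form.

This boundary effect rests on one protein, with no direct test of mechanism, so his paired constructs must establish whether it applies here.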